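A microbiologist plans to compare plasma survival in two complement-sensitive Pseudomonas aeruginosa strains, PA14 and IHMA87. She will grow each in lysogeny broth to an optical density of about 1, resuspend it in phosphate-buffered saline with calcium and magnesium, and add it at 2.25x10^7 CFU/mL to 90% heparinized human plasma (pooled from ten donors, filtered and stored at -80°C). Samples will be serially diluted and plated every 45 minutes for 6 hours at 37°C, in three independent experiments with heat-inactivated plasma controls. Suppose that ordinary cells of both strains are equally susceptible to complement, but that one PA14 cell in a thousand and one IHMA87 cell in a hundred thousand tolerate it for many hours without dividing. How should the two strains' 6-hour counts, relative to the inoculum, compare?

PA14 should show about 100-fold higher survival: roughly 0.1% of the inoculum (2×10^4 CFU/mL), against 0.001% (2×10^2 CFU/mL) for IHMA87.

Both curves should fall steeply at the same rate as ordinary cells die, then level off at the tolerant fraction, which neither dies nor divides. Exhausted complement could also produce a plateau, but 90% plasma supplies roughly a hundred million C3 molecules and several million of each terminal component per bacterium at this density, far more than killing requires. The plateaus should therefore reflect the frequency of tolerant cells, while both strains survive or grow in heat-inactivated plasma.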